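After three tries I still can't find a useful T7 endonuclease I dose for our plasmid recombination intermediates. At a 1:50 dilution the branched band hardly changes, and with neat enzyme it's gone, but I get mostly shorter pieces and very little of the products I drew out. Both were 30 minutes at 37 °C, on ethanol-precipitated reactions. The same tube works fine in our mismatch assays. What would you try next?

I would try the range in between, with a shorter incubation. Your two doses probably bracket the useful one, since T7 endo I prefers junctions but also nicks and eventually breaks ordinary duplex when in excess. My first bet is 1:5 to 1:10 for 15 minutes.

Pool one batch of DNA and split it into equal portions of about 200 ng in 20 µl. Add 1 µl of enzyme at 1:2, 1:4, 1:8, 1:16 or 1:32, keeping one tube without. Dilute just before use in cold reaction buffer with 0.1 mg/ml BSA, because dilute enzyme can lose activity. Remove half at 5 minutes and the rest at 15, stopping with 20 mM EDTA followed by SDS and proteinase K. Treat the same mass of linear plasmid alongside, and choose the lowest dose that removes most of the branched band while sparing that control. Keep total DNA constant afterwards, and accept some uncut junction.

If the linear control breaks down at every dose that resolves the junction, try 25 °C with a time course. Also spike some of your mismatch substrate into the precipitated material. Poor cutting there points to carried-over SDS, EDTA, salt or ethanol, which an extra 70% ethanol wash or a buffer exchange should fix. Avoid overdrying or heating the pellet, as both can disrupt junctions.

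If short pieces appear while the control stays intact, the substrate probably has additional targets. T7 endo I also cuts opposite nicks and at cruciforms extruded by supercoiling, so test a mock reaction without recombinase, and restrict the DNA first if it is still supercoiled. Sharp, unexpected bands suggest specific sites, so check them against both possible resolution orientations, whereas a smear suggests scattered nicks or overdigestion.

If your site is an inverted repeat, even with an asymmetric centre, also compare sharp bands with the distances from the site to the restriction cuts. Such junctions made by hyperactive mutants of the telomere resolvase TelA can give mainly single arms even in mild digests, as if all four strands were cut. Other recombinases' junctions may not, so check by incubating the purified branched band with and without nuclease.

If there is still no clean window, try RuvC, which is more selective for Holliday junctions, although it needs its preferred cleavage sequence within reach of the branch point.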